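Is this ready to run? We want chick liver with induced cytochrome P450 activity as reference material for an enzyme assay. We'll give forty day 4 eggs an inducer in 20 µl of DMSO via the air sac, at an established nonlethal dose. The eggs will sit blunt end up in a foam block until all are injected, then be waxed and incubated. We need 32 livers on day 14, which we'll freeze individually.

One thing needs changing: the early members of the batch are held, freshly treated, until the last is done. An amount that is tolerable once spread through an organism can be damaging at the place where it lands. Holding a sensitive part at that place gives the damage time to happen, whatever the purpose of the dosing.

Your foam block would hold the air sac above the yolk, where the embryo floats uppermost and probably meets concentrated DMSO. People using this route report more deaths after just a few minutes upright. There is no controlled measurement, so I can't predict your losses, but you can spare only eight eggs. You might fall short of livers and lower the inducer dose needlessly, weakening your reference material.

Use the block for only the egg you are working on. Have the wax melted and the labels written, with a rack alongside that supports eggs lying down. After each injection, close the hole and turn that egg horizontal straight away, within seconds, before you pick up its successor. With this handling, allow for roughly 5–10% background loss, which forty eggs should cover, and confirm that with a small vehicle pilot if the technique is new to you. Carry the eggs back on their sides and incubate them horizontally until harvest.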